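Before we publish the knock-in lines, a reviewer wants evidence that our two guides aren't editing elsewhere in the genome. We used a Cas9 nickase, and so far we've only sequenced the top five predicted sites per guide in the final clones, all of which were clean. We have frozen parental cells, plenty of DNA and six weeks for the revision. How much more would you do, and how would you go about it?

I'd do one more round, since nickase off-target edits are uncommon but five predictions per guide is thin evidence.

With plenty of DNA, send each final clone and the parental line for 30× whole-genome sequencing this week, allowing three to four weeks. Compare indels and structural variants against the parent, inspect Cas-OFFinder sites with up to four mismatches, and search for cassette junctions elsewhere. Confirm candidates by PCR and sequencing. Expect unrelated clonal mutations, so focus on those near guide-like sequences. Meanwhile, check cassette copy number by ddPCR.

If you have many clones, or the reviewer wants experimental site discovery, run CHANGE-seq or GUIDE-seq with the same guides and nuclease Cas9, then amplicon sequence the hits in your clones. Report "no detectable off-target editing" with the detection limits.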